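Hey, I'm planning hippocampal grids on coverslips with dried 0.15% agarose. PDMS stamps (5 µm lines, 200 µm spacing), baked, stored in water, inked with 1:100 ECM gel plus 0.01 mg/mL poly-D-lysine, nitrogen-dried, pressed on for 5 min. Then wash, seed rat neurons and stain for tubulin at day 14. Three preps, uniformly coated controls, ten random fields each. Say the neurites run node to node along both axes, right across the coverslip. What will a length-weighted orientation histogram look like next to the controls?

You should get two sharp peaks 90° apart, one for each grid axis, against a roughly flat histogram for the controls. With equal spacing and growth along both axes, the peaks should have similar areas. A neurite confined to a 5 µm track over 200 µm can deviate overall by only a degree or two, although local wiggles and tracing noise will broaden that to perhaps 5–10°. Turns at nodes will add a low background.

The thing that could blur this is pooling coverslips mounted at different angles, since each would put its peaks somewhere different. But your grid is visible right across the coverslip, so you can simply set one axis to 0° before pooling. Plotting from −45° to 135° keeps either peak from splitting at the edge. Local bundles in the controls have no shared direction, so they should average out over thirty fields.

So expect most of the patterned neurite length within 10° of the two axes, compared with about 22% in the controls, in all three preps.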